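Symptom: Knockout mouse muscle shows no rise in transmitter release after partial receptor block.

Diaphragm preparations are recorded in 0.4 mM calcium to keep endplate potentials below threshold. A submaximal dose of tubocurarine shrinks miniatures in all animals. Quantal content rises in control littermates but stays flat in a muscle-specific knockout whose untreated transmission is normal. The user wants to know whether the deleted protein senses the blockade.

Possible cause: Potentiation may be triggered but unable to appear in low calcium. At fly synapses, even a total failure after a muscle-only manipulation can disappear at physiological calcium. That evidence comes from one pathway, so check it directly in mouse.

Action: Before assigning a sensing role, repeat both genotypes, with and without antagonist, at about 1.5–2 mM calcium. Keep magnesium fixed, prevent muscle action potentials, and voltage-clamp the endplate. Compute quantal content as mean evoked current divided by mean miniature current, compare within genotypes, and recheck untreated release. If compensation returns, try intermediate concentrations.

Then apply antagonist in low calcium, raise calcium with the antagonist still present, and record at once. Full compensation favors intact induction, provided the exchange outpaces fresh induction. Time its onset in controls to judge this.

Interpretation: Recovery supported by the switch indicates that expression has become calcium sensitive. Failure at every level, with compensating controls, shows a requirement over that range but does not identify the protein as the sensor.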